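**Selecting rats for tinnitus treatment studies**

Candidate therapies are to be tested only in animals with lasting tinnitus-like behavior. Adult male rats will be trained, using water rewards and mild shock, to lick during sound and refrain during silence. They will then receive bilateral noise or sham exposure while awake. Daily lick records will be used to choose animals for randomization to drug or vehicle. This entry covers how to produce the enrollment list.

1. Confirm an average of at most one lick per silent trial, for every preceding band, across four baseline sessions. This establishes the cutoff.
2. After exposure, retain each rat's training current. Shock at most half of silent licks, up to ten per session. Stopping to protect the signal is unnecessary, because it survives weeks of this schedule in many rats while shams stay suppressed.
3. Test trained shams under identical rules on identical days. In spaced, shock-free sessions, even shams pass the cutoff, although few animals underlie this finding. Enrolling false positives would leave the drug with nothing to treat in those rats.
4. Exclude lick-free runs that begin with a sound trial, since inactivity resembles suppression.
5. Classify in weeks five to seven, because nearly all exposed rats start positive. Check that sound-trial licking is unchanged and hearing thresholds have recovered.
6. Inspect the shams to choose the reference. If they remain within the cutoff, enroll exposed rats that consistently exceed it in any band. If they don't, enroll those consistently above the range of time-matched shams.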